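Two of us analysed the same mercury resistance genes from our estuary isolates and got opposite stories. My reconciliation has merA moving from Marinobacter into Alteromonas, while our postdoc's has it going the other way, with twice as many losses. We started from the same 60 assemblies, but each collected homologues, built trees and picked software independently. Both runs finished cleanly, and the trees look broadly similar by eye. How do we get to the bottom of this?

My first suspect is that your gene trees are rooted differently. Trees that look alike can give opposite transfer directions when the root moves, with extra losses needed to make the history fit. Different homologue sets come next, followed by event costs and species trees. Fewer losses doesn't by itself make your version right.

The quickest test is to swap inputs, running each person's gene tree, species tree and mapping through the other's software and settings. If the story follows the inputs, concentrate on the first three steps below. If it follows the software, start with the fourth.

1. Compare roots and topology. Prune both gene trees to their shared sequences and draw a tanglegram, checking support around the transfer. Rerun with the same root, ideally from a close outgroup, and make sure neither program reroots automatically. Without an outgroup, use minimal ancestor deviation (MAD) rooting, which relies on branch lengths and works best when rates are fairly even. For a gene as mobile as merA, reconciliation tends to put the root too near the tips.
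2. Compare the sequence lists. Missed copies inflate losses, as can stray relatives such as dihydrolipoamide dehydrogenase. Agree on one search, confirm the characteristic C-terminal cysteine pair of MerA, and check neighbouring mer genes and contig ends.
3. Use one rooted core genome species tree and one mapping file, with the same isolates included.
4. Match the settings. Expensive transfers push parsimony towards duplications and losses, so hold duplication at 2 and loss at 1, and try transfer at 2, 3 and 5. Keep the root fixed while you do this. A cost of 5 tends to choose better roots, but won't rescue a transfer-rich family or necessarily improve event counts. Inspect all equally optimal solutions, since each program may have shown just one of a tie.

Then do one joint analysis, adding close public homologues and their hosts, and run undated ALE on 1,000 bootstrap trees to see how often each direction is recovered. ALE chooses its own roots, so compare them with the outgroup or MAD root. Alteromonas sequences nested within a diverse, well-supported Marinobacter clade would favour your direction, and the reverse would favour your postdoc's. Check whether merR, merT and merP agree, and whether the flanking transposon or plasmid is shared.

If the two groups are simply sisters, or the direction keeps flipping, report a transfer with unresolved direction. Mercury resistance is so mobile that both may have acquired it from a third lineage.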